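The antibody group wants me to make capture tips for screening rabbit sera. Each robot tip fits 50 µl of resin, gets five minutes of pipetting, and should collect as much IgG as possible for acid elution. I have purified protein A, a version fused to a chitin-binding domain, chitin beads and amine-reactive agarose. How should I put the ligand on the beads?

I can't add resin to make up for a shortfall, so I need the most working sites per microlitre. Pointing every binder outward improves only the fraction that works. The appendage that does the pointing may also reduce how many fit, probably by taking up bead surface.

The chitin-binding domain is such an appendage. If I chose it on orientation alone, I might lose IgG from every well. With streptavidin, a dextran-binding anchor can leave so little ligand on the beads that random amine coupling captures twice as much. I can't transfer that factor, or even the winner, to chitin and brief contact.

I'll therefore saturate chitin with the fusion and couple the plain protein to agarose. For each, I'll convert immobilized protein into nmol per ml of settled resin, counting the anchor in the fusion's mass. Then I'll overload real tips for five minutes and subtract unbound and washed-out IgG from the input to obtain antibodies per ligand. I'll pick the higher value of density multiplied by antibodies per ligand, confirm recovery in the acid eluate, and load to about 80% of capacity.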